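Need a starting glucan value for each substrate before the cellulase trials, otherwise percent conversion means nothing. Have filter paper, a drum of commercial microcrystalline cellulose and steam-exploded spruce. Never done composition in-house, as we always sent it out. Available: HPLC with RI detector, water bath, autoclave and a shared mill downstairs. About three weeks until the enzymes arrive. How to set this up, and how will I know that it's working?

Use the two-stage sulfuric acid hydrolysis in NREL's free procedure, "Determination of Structural Carbohydrates and Lignin in Biomass". You'll need pressure-rated glass tubes and, ideally, purchased 72% acid.

Cut the paper finely and use the powder as supplied if it is a fine grade. Wash the spruce if your trials will use washed solids, dry a portion below 45 °C and mill it to pass 20 mesh. Keep the trial material wet, since drying reduces digestibility. Then work in triplicate:

- Measure moisture on separate portions at 105 °C.
- Mix 300 mg with 3.00 mL of acid and hold at 30 °C for an hour, working it with a glass rod every 5 to 10 minutes.
- Add 84 mL of water, seal and autoclave at 121 °C for an hour. Include known sugar solutions in 4% acid to measure degradation.
- Cool, filter, neutralize an aliquot to pH 5 to 6 with calcium carbonate and refilter at 0.2 µm.
- Run on a lead-form column with de-ashing guards at 80 to 85 °C, using water at 0.6 mL/min. A hydrogen-form column with 5 mM sulfuric acid avoids neutralization and suffices for glucose, but merges xylose, mannose and galactose.

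Glucan fraction is glucose concentration times 86.7 mL times 0.90, divided by both dry sample mass and fractional glucose recovery.

It's working when the paper and powder give roughly 93 to 100% glucan, replicates agree within about two percentage points and glucose standards recover around 90 to 95% or better. Low glucan with white residue suggests poor stirring or weak acid, while low standard recovery suggests overheating. Spruce should leave brown lignin and often gives 40 to 55% glucan.

Check the grade on the drum, since some coarse, agglomerated microcrystalline celluloses dissolve incompletely in an hour, which understates glucan and inflates your conversions. If yours is coarse or leaves white residue, ball-mill and dry a portion for analysis only. Compare the usual hour with four hours in the 72% acid at room temperature, treating that time as a starting point. Higher glucose with steady xylose means the hour was too short.

Spend week one on calibration, the paper and the powder, week two on all three substrates and week three on repeats. Include anything previously analyzed outside as an independent check, or send some spruce out now, which also covers you if setup runs late.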